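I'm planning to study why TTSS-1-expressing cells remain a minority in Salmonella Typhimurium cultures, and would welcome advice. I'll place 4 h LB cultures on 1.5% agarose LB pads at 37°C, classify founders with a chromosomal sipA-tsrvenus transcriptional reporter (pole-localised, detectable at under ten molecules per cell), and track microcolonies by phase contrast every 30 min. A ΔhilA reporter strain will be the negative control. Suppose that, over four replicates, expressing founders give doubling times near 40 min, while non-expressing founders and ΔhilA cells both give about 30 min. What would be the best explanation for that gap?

Your fluorescence reports transcription at sipA, while phase contrast measures growth independently of brightness. Going from 30 to 40 minutes means a 25% lower growth rate. If expression carried no cost, bright and dark founders should both match ΔhilA.

The reporter deserves thought because only expressing cells make it, and ΔhilA silences both reporter and TTSS-1, so that control cannot separate them. As a rough estimate, though, slowing growth this much through synthesis burden would take a tenth or more of cellular protein. A single chromosomal Tsr-Venus copy is unlikely to approach that, and Tsr is normally an abundant, well-tolerated membrane protein. The same cells are making secretion machinery, translocases, effectors and other co-regulated products, a much larger load. Selective phototoxicity is also unlikely with founder classification followed by phase-contrast tracking.

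The best explanation is a real growth cost of the TTSS-1 expression programme, which helps keep expressing cells a minority, alongside the rates of switching on and off. If descendants switch off, your gap will somewhat understate that cost. For direct confirmation, reporter-free wild type should show a similar slow-growing fraction that disappears in ΔhilA.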